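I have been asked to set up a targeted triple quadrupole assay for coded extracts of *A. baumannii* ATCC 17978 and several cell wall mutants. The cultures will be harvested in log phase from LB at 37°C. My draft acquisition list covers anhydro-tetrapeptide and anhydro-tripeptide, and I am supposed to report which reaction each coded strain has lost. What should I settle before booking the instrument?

My list is too short. High anhydro-tetrapeptide with low anhydro-tripeptide would tempt me to report a missing carboxypeptidase, ElsL, but a strain missing the transpeptidase LdtAb shows that too. A targeted run records only what I request, so I must add transitions for UDP-MurNAc-tetrapeptide now, along with UDP-MurNAc-pentapeptide as my detection control. The tetrapeptide precursor piles up without ElsL and stays undetectable in the parent or with LdtAb alone missing.

Why would two different losses move the fragments the same way? ElsL trims imported tetrapeptide in the cytoplasm, so its absence leaves that substrate to build up. Without LdtAb, the wall has no tripeptide stems, and the fragments most likely just inherit that composition. That last link is an inference, but the precursor separates the strains whether or not it is right.

I will acquire all four compounds from each extract. Shifted strains with the precursor go forward as carboxypeptidase candidates. For shifted strains without it, I will request muramidase digests of purified walls before naming any reaction.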